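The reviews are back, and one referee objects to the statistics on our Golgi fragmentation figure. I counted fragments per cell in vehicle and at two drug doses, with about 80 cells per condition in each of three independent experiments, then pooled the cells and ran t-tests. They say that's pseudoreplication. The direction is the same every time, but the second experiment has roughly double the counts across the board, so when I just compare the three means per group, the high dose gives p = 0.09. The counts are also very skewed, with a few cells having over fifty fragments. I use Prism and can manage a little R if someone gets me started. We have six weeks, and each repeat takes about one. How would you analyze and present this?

The referee is right: your n is three. However, comparing unpaired means lets experiment two's high baseline obscure the effect.

1. Log-transform each cell's count to reduce skew, then average per condition per experiment.
2. In Prism, enter experiments as rows and run repeated-measures one-way ANOVA, assuming sphericity, with Dunnett's comparisons against vehicle. Back-transform the differences to report fold changes with 95% confidence intervals.
3. Commit now to three more repeats, scored blind, and analyze all six regardless of significance. Tell the referee you added them.
4. Show a SuperPlot on a log axis, with cells colored by experiment and connected experiment means overlaid.

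That should suffice. If they want a count model, use R's glmmTMB package, with dose and experiment as factors: `glmmTMB(count ~ dose + (1|experiment/dose), family=nbinom2, data=d)`.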